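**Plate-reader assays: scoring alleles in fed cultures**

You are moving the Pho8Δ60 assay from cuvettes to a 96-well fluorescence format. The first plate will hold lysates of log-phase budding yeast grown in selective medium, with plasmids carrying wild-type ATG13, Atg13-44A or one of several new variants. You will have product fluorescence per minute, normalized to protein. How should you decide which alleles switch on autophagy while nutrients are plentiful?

Give each strain, including the matched wild type, four hours in 200 mM hydroxyurea (HU) before scoring any allele as inactive. Dividing cells with plasmid-borne Atg13-44A read only slightly above wild type, so a log-phase plate can miss an active allele. HU makes that signal strong and leaves wild type at baseline. Whether your new variants respond likewise needs testing.

**Procedure.** Dilute log-phase cultures to OD600 0.3 and divide each in three. Add one volume of fresh 2 M HU to nine volumes of the first portion, leave the second growing, and starve the third of nitrogen. Follow OD and harvest at four hours.

**Meaning.** Growth probably dilutes the activated enzyme, but HU stress could also stimulate autophagy in a mutant. Treated wells therefore do not measure flux in untreated cells.

**Scoring.** A rise in wild type confounds the comparison. If neither strain rises, although growth slows and starvation works, record no detectable induction under these conditions. If only the mutant rises, keep it and confirm that its signal needs Atg17 but not Atg19.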